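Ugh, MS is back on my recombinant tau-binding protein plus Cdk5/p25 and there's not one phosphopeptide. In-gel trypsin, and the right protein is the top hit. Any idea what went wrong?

My best bet is that too little of the protein was phosphorylated. Identification needs only a few peptides, so being the top hit says little about your chances of seeing a site. Before repeating, confirm that the search allowed variable phosphorylation on serine and threonine, and ask for the coverage map.

1. If the candidate sites (serine or threonine followed by proline) are covered but unmodified, suspect the reaction. Use fresh kinase at about 1:20 to substrate, 0.5 to 1 mM ATP and 10 mM MgCl2 for two hours at 30 °C. Desalt the substrate first, and run histone H1 as a positive control.
2. If those sites aren't covered, suspect the digest. Cdk5 favors sites with nearby basic residues, so trypsin can leave tiny peptides, while proline-rich stretches can give very long ones. Check a predicted digest and add a separate chymotrypsin or Glu-C sample.
3. If the protein is demonstrably phosphorylated and the peptides are a sensible size, they were probably lost or outcompeted. Digest 5 to 10 µg in solution and request TiO2 or Fe-IMAC enrichment, keeping some unenriched.

Before paying for another run, compare reactions with and without kinase by Phos-tag gel, Pro-Q Diamond or 32P. If H1 is phosphorylated even with your protein in the tube, but yours stays negative, it may need a partner such as tau, or may not be a direct substrate.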